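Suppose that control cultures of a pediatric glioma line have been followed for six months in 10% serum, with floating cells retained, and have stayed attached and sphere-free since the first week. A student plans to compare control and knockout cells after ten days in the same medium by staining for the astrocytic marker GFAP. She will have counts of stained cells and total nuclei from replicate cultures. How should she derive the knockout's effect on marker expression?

Divide stained cells by total nuclei in each day-ten culture. If each of N cells has probability p of staining, the expected positive count is Np, so positives divided by N estimates p. The effect is the mean knockout fraction minus the mean control fraction, with uncertainty calculated across cultures.

Early endpoints can mislead when controls later rebuild spheres and knockouts fail to, as in DIPG-XIII. These controls remain sphere-free for six months in this very medium, leaving no late recovery to wait for. Stain on day ten as planned.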